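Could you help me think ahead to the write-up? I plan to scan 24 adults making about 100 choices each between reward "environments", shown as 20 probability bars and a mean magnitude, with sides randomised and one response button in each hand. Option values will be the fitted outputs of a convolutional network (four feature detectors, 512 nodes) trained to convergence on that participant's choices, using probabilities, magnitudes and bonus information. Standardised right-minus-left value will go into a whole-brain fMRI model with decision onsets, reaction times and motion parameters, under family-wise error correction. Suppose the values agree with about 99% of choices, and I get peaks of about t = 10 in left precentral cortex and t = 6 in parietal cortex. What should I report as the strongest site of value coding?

Let's write down what the regressor does on each trial. When right-minus-left value is positive, the participant almost always chooses right and presses with the right hand. When it is negative, they press with the left. At 99% agreement, its sign is effectively the response hand. For a roughly normal spread of values, the correlation with hand would be about 0.8, and higher if the values split into two clusters.

Now we look for anything in the model that absorbs this. Decision onsets capture pressing in general, reaction times capture duration, and motion parameters capture head movement. None codes which hand moved, and randomising sides doesn't break the link. Right-hand presses strongly activate left motor cortex, so we would expect a large left precentral peak even with no value coding there. The negative contrast should show its mirror image on the right. Family-wise error correction won't help, because the movement signal is real.

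Next we ask why agreement is so high. A network this large, trained to convergence on about 100 choices, can memorise them, lapses included. The 99% is therefore training fit, and the outputs may be little more than relabelled button presses. The parietal peak inherits this problem, since touch feedback, movement planning and attention to the chosen side could all produce it.

So we shouldn't report either peak as the strongest site of value coding. The precentral peak is most likely the hand response, and the parietal peak is unresolved. We should derive values from a cross-validated or much simpler model, add a left-versus-right response regressor, and test chosen-minus-unchosen value or graded value within each hand. Since we haven't scanned yet, we can also reveal a randomised button mapping after the decision, separating hand from chosen side. Whatever survives that analysis is what we can report as value coding.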